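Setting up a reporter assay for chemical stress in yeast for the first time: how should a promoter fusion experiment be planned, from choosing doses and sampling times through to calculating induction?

Start with a pilot to find doses that induce without killing. Fuse about 1 kb of upstream sequence to lacZ, preferably integrated, and grow cells at 30 C to an OD600 of 0.3 to 0.5. Test five twofold dilutions, topping out near 50% growth inhibition, and sample at 0, 30, 60, 120 and 240 minutes.

Then run three independent cultures at the best time. Include vehicle, promoterless and constitutive controls, the last to reveal reporter inhibition, plus a known inducer, such as 0.3 mM peroxide for TRX2. Oxidants may damage LacZ and understate induction, so test each on untreated cell extract too. If activity drops in extract or the constitutive control, lower the dose or compare agents by RT-qPCR.

Calculate Miller units as 1000 × A420/(minutes × mL × OD600), clearing debris first. Subtract promoterless background and divide treated by time-matched vehicle, doing statistics on log ratios.

GFP is easier if you have a cytometer, while destabilized luciferase follows brief responses better.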